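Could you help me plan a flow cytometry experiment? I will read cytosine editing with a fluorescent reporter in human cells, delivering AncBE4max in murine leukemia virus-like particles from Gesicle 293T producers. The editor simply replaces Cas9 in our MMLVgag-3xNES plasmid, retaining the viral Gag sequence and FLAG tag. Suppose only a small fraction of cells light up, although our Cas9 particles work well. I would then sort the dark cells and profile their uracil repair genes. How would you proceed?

A reporter cell stays dark when its edit is repaired away, but also when it receives too little editor, and the cytometer cannot tell these apart. With your fusion and producers, the native Gag coding sequence limits editor supply. Success with Cas9 does not show how much AncBE4max you deliver.

Before sorting, make both particle types in parallel and blot them for FLAG and p30. Low p30 means production needs fixing. If FLAG per p30 is low, human-codon-optimize Gag in the fusion, leaving the Gag-Pol helper alone. That roughly doubles the editor in a preparation and improves editing in culture, severalfold at most.

Retain the native construct as your control. Compare independent batches at doses below the reporter's plateau, and sequence a few genomic targets too.

If editor content instead resembles that of the Cas9 particles, transfect editor and guide as plasmids. Plenty of fluorescent cells would direct you to cargo release, guide loading, dose or exposure time. Save the repair profiling for poor editing despite confirmed expression, and check the guide and editing window first.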